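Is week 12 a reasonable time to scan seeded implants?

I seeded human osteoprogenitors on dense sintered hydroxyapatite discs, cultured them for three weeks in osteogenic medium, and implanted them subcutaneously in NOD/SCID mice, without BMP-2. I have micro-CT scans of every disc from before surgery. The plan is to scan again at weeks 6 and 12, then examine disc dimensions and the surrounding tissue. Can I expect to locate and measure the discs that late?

Yes, keep those dates. Late scans can miss the target when its mineral is a deposit grown in a soft hydrogel and implanted under the skin without an osteoinductive factor. Such deposits may be gone after roughly five weeks. Your discs are dense sintered hydroxyapatite, which resorbs very slowly and should remain conspicuous at week 12 whatever the cells do. You need neither an earlier harvest nor BMP-2 to keep them visible.

Repeat your baseline acquisition settings, include a density phantom, and use suitable filtration and beam-hardening correction. Register the later images to the originals, segment the ceramic with a single threshold, and compare diameter, thickness and volume for each disc.

At week 12, embed the explants in resin and prepare undecalcified ground sections to see the interface. Use those sections to decide whether any bone has formed, since the bright CT signal comes mainly from the ceramic and can obscure a thin layer of new tissue on its surface.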